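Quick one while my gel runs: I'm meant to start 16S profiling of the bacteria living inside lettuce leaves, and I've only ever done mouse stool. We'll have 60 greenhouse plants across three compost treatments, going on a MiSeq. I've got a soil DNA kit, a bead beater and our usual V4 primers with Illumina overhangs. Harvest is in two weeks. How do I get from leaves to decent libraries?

The big difference from stool is that V4 primers amplify lettuce chloroplasts and mitochondria, which can take over 95% of reads. Order pPNA and mPNA blocking clamps today, checking the match to lettuce, because the Asteraceae have a known mismatch to the standard plastid clamp and need a modified version.

1. Harvest leaves of matched age, randomising treatments across processing batches.
2. Surface sterilise with 70% ethanol for 30 seconds and 1% hypochlorite for two minutes, then rinse three times in sterile water. Keep the last rinse as a control.
3. Freeze and grind, then bead beat 100 to 200 mg with your soil kit.
4. Run 25 to 30 cycles with about 1 µM of each clamp, adding ten seconds at 75 to 78°C before annealing.
5. Bead clean, index for eight cycles, clean again and pool. Sequence 2 x 250 with 10 to 20% PhiX.

Sequence extraction blanks, PCR blanks and a diluted mock community, and work away from stool DNA, because leaf interiors hold so few bacteria that contaminants can dominate.

Try spare leaves with and without clamps before harvest, sequencing them if possible, since a good band may be all host. If host still dominates, switch to 799F and 1193R, which largely avoid chloroplasts, and gel purify the smaller bacterial band. Sterilised leaves will keep at minus 80°C meanwhile.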